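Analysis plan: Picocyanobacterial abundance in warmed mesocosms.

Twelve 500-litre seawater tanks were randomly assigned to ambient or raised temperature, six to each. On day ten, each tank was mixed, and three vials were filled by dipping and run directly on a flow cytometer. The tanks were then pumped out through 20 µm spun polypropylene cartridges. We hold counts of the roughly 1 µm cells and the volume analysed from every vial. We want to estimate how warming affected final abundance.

Compare the concentrations as measured, with no recovery correction. Divide each count by its analysed volume, average the three vials per tank, and compare log concentrations between treatments with Welch's t-test, using tanks as replicates. Report the ratio of geometric means with its 95% confidence interval.

Fibrous cartridges can retain cells much smaller than their rating, which matters whenever the counted water has passed through one. These vials were dipped from the tanks before pumping began, so the cartridges cannot have affected the counts.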